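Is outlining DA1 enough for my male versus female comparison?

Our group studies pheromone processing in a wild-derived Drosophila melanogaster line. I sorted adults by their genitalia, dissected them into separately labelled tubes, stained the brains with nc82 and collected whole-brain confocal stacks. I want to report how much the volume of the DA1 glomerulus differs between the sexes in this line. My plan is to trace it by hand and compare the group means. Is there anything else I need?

You sorted the flies by their genitalia before dissection, so every brain already has a known sex, and your plan is sound.

Concentrating on DA1 causes trouble when someone uses it to work out the sex of an unlabelled brain. The protocerebral arch, ring and lateral junction give stronger evidence for that purpose, and ignoring them produces avoidable mistakes. In your experiment, DA1 volume is itself the quantity of interest, and the glomerulus has a boundary you can trace. Measure it in the ordinary way.

1. Have someone replace the filenames with codes, so that the recorded sex cannot influence your outlines.

2. Check the voxel dimensions, especially the slice spacing. Exclude torn or poorly stained antennal lobes by rules you set beforehand.

3. Identify DA1 with an antennal lobe atlas and outline it on every slice in which it appears, using the same boundary convention throughout.

4. Sum the outlined areas and multiply by the slice spacing to obtain volume. If you trace both sides, average them so that each fly contributes one value.

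5. Trace the whole antennal lobe too if you want to express DA1 as a fraction of it. This helps distinguish a local difference from a difference in overall size.

6. Retrace a few coded brains on another day to see how repeatable your outlines are.

7. Restore the labels and compare the sexes with Welch's t test, or with a linear model including batch if you stained on several occasions. Report both means, the difference with its confidence interval, and the number of flies.

Expect DA1 to be larger in males on average. Some overlap between individuals is unremarkable, and a male with a smallish DA1 stays in the male group. You do not need to score other brain regions or register the stacks to answer this question.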